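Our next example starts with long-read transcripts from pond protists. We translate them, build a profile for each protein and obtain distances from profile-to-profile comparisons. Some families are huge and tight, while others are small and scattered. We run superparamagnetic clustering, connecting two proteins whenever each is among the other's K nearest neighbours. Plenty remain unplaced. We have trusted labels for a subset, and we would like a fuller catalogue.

If you simply turn K up, your good clusters get new links too. They can suffer most of the added errors while the new arrivals land mostly correctly. So protect them. Start at two neighbours, fix the membership of clusters that melt without dividing, and let each one's most central protein stand in for it. Cluster those with the leftovers at six, then repeat at twenty, sixty-four and all neighbours. Early mistakes will persist, and the evidence is narrow, so compare against a plain rerun, scoring old members, arrivals and dropouts separately.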